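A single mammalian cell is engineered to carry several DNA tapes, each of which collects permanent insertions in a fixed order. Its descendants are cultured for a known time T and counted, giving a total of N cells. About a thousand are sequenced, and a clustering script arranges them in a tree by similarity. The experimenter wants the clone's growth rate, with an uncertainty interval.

**1. Why not keep that tree and let an editing model date its branches?**

Re-dating a fixed clustering topology, such as one from UPGMA, can more than double inferred growth. The likely explanation, though untested, is that an ancestor can carry only the leading edits common to all its descendants. Misplaced cells force nearly blank ancestors. Since the model cannot move those cells, it pushes divisions toward the start, which looks like rapid expansion.

**2. How should growth be estimated?**

Infer topology and times together, for example with SciPhy in BEAST 2. Give each tape its own editing rate, allow unequal insertion probabilities, and use a birth-death-sampling model with its origin fixed at T. Budget roughly two weeks for a thousand cells, or accept less precision from a smaller random subsample.

If that costs too much, build UPGMA from distances that respect edit order, multiply every branch by T/(root height), and fit the birth-death-sampling model with those times fixed. This interval omits tree uncertainty, and the dates may run early. Rescaling may also fail if tapes fill early or editing rates change.

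On either route, estimate the sampling fraction ρ and compare with a run fixing it at sampled cells/N. Fixing it can bias growth, perhaps because capture and filtering are uneven, so treat ρ as an effective parameter. Report r = birth rate − death rate with its interval. This difference is identifiable even though birth, death and sampling separately are not.

**3. How can the answer be checked?**

Compare exp(rT) with N, and ln(2)/r with known doubling times. Apply both checks to time-varying models too, because they can reach N through an impossible early burst. The evidence on these growth biases is thin, and their size and direction may vary, so run the checks on every fit.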